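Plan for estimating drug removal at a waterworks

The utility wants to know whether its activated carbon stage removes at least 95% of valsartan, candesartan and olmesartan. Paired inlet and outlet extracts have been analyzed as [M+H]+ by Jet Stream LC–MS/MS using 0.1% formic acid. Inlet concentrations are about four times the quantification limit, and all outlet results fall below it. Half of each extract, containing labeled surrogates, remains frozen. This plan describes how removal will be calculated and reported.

The outlet results are limited by a method that measures sartans with formic acid on a Jet Stream source. With 1 mM ammonium fluoride instead, most sartans can give about ten times the [M+H]+ response.

That size matters here. The present limits establish only that removal exceeds about 75%, and substituting zero or half the limit adds no information. Demonstrating 95% requires limits five times lower. A two- or threefold improvement would fail, whereas a tenfold one would allow a bound near 97.5%. We will therefore remeasure before calculating removal.

1. We will set up 1 mM ammonium fluoride and confirm the better polarity for each drug.
2. We will inject 2 µL replicates of a 5 ng/mL standard under both conditions, verifying that the larger response is still linear. We will flush thoroughly between eluents and acquire over broad windows to allow for retention shifts.
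3. We will express each gain as the ratio of mean areas, fluoride over formic acid. Support for the tenfold figure is limited, so no drug will be assumed to reach it. Nor will we extend it to the utility's herbicide or perfluorinated acid monitoring, where negative-mode changes of only 20–40% are likely.
4. We will set new limits where the weaker transition reaches a signal-to-noise ratio of 10, and verify them in outlet matrix.
5. We will evaluate both water types using 100 × (spiked extract area − unspiked extract area) / solvent standard area, with a target of 80–120%.
6. We will recalibrate and rerun the frozen extracts against their labeled surrogates.
7. We will calculate percent removal as 100 × (1 − outlet concentration / inlet concentration).

Where an outlet remains unquantifiable, its new limit will enter the formula to give a lower bound. Any such bound below 95% will be reported as inconclusive.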